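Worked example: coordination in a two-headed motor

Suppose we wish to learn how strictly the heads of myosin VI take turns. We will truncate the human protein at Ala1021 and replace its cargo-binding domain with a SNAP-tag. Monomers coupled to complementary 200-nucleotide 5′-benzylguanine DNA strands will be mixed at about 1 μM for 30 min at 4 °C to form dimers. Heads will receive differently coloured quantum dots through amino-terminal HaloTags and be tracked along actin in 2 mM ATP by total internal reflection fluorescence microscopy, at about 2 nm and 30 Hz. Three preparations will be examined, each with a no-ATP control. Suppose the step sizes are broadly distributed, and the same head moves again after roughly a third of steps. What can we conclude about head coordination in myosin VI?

The first thing I would check is how this dimer differs from one joined through its protein tails. Complementary strands pair antiparallel, so two 5′ benzylguanines end up at opposite ends of the duplex. At 0.34 nm per base pair, your tails will be joined by about 68 nm of DNA, plus the SNAP-tags. With a persistence length near 50 nm, that is a semiflexible spacer almost twice the usual 36 nm span between bound heads.

This matters because alternation is thought to depend on geometry and on strain transmitted between the heads, which makes the rear head likelier to detach first. Your spacer and its flexible attachments change both that strain and the actin sites within reach. A head could plausibly advance twice while its partner stays bound, so the linker alone could produce broad steps and frequent repeats. All three preparations share it, and the no-ATP controls cannot reveal an effect on stepping.

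Missed steps could also mimic repeats. At several steps per second, some will fall within the same 33 ms frame. However, both heads are labelled, and an intervening step would leave a lasting displacement well above your 2 nm precision. Provided you set aside events whose order is ambiguous, this is unlikely to explain a third of steps.

You could conclude that the heads of this particular construct do not strictly alternate, but you could not assign that behaviour, or the one-third figure, to myosin VI itself. The spacer probably loosens their coordination. I would move one benzylguanine to a 3′ end, so that both proteins sit at the same end of a short duplex, and compare this with a zipper-dimerised construct and a series of spacer lengths. Repeats that persist with closely joined tails would be evidence of intrinsically loose coordination.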